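Calcofluor plates are meant to reveal yeast mutants that have regained cell-wall chitin, which makes the dye inhibit their growth. On rich medium, a moderate dose misses partial recovery, while a higher dose can inhibit mutants with no extra chitin. Buffered synthetic medium exposes the weak cases, possibly because cells make more chitin there.

The general point is that a test adequate for strong cases can score "less" as "none".

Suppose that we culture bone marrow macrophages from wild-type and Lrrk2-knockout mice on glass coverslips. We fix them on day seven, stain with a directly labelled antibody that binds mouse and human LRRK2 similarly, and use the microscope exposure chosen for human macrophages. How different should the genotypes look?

Again, settings that suit one subject are being trusted with another, which could respond too faintly to register.

| Yeast plates | Macrophage images |
|---|---|
| Strong chitin recovery | Human cells |
| Partial recovery | Wild-type mouse cells, with about a fifth as much LRRK2 |
| Unrestored mutant | Knockout |
| More dye | More antibody, risking background |
| Different medium | A mouse making more Lrrk2 |

The genotypes may look alike, inviting a false verdict of absent protein or a bad clone. In flow cytometry, wild-type cells can merge with knockouts despite a good antibody, probably because Lrrk2 is scarce. For microscopy, this is a suspicion to check.

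Unlike a new medium, the remedy here changes the genotype, so findings must be reported as overexpression. Before trying other clones, obtain BAC transgenics expressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages approach human levels. Image them beside knockouts and nontransgenic littermates at identical settings. If only transgenics stand out, native protein is below your detection limit. If neither does, troubleshoot the staining.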